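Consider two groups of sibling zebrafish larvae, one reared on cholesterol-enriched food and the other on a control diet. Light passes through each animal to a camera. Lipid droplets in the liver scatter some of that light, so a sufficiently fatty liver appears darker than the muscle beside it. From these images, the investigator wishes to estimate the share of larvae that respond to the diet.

Let p be the responding fraction and s(t) the share of responders visibly dark after t hours without food. Provided controls stay clear, the observed fraction is p × s(t), which approximates p only when s approaches one.

Opacity builds slowly during fasting. Thus s is roughly two-thirds to three-quarters through the first day and nears one around 48 hours. Counting more larvae cannot remove this bias.

Therefore, fast both groups for about 48 hours before scoring. These values are tentative, so check them by imaging individuals at 0, 24 and 48 hours.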